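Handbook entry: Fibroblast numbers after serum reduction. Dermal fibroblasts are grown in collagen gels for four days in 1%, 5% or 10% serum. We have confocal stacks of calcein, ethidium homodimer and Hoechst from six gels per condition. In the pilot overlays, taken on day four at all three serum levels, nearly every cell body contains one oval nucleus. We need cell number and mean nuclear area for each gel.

Most people would first segment the Hoechst channel and count each nucleus as a cell, and that is the right choice here. It fails when a treatment, such as high-dose FDI-6, leaves cells with undetectable or fragmented nuclei. Cells must then be defined from a whole-cell stain. Our pilot shows one nucleus in nearly every body under every condition, so nuclei can stand in for cells.

1. Set the Hoechst threshold from background and 10% serum cells at matching depths, because signal weakens deeper in a gel.
2. Segment nuclei through the full stack, so that one spanning several slices is counted once.
3. Split touching nuclei and remove debris, checking the cutoff at each serum level so that small nuclei are kept.
4. Tally ethidium-positive cells separately, because Hoechst also stains dead cells.
5. Compare a few fields per condition with blinded manual counts to catch segmentation errors.
6. Report cells per imaged volume and mean nuclear area for each gel, since the gel is the unit being compared.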